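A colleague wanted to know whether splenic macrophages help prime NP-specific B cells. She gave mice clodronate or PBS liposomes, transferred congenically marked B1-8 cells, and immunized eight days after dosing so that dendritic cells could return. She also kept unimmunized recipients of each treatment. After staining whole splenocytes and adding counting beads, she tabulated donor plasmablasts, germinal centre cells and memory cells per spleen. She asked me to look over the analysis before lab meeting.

Read as it stands, her table could report failed priming of every subset when the mice simply have fewer B cells. Clodronate can profoundly shrink the entire splenic B cell pool, and her eight-day wait does not protect against that.

I recommended plotting total B cells per spleen as a separate result, keeping CD138-positive, CD19-low plasmablasts in the gate. If that total has fallen, her main comparison should be 100 × donor subset events ÷ total B cell events from the same spleen. Host B cells should be the denominator if donors make up much of the gate.

Her unimmunized mice will show whether this is fair. Matching donor frequencies across treatments support it. Matching donor counts despite host losses mean that she should keep her counts, because dividing would inflate the treated response.

I would accept a selective defect if a subset fell both after normalization and as a share of donor cells. The evidence for pool shrinkage is limited and differs between labs, so her own totals must settle whether it happened here.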